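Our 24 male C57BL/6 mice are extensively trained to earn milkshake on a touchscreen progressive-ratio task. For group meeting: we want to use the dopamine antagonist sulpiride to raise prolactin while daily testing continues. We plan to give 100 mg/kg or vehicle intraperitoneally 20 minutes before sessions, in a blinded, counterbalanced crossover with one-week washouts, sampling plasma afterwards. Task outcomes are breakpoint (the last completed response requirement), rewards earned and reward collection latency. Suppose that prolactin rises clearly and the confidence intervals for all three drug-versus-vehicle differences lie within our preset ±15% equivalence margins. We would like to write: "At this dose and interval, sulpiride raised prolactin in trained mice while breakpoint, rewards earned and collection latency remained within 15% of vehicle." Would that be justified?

The first thing to ask is whether prolactin could rise without the task being affected, since blocking D2 receptors can reduce effort. The pituitary lies outside the blood-brain barrier, which sulpiride crosses poorly, so that combination is plausible. At 100 mg/kg some drug may well reach the brain, but your sentence makes no claim that its action is purely peripheral. Central effects might also emerge later, and "at this dose and interval" covers that.

Next, plasma is sampled after the behaviour, and injection and handling can themselves raise prolactin. However, the same mice go through those procedures under vehicle, so the difference is attributable to sulpiride. The sample won't describe the whole session, but pituitary D2 blockade is expected to release prolactin within minutes, and you aren't claiming a time course. As for carryover, a week is long for a drug cleared over hours, and counterbalancing spreads any drift from continued testing across both treatments.

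A more interesting risk is that extensive training makes performance insensitive. Well-practised mice may respond habitually, and breakpoint moves in steps and is tied to rewards earned, so those two are hardly independent evidence. This would matter if you concluded that motivation was untouched, or that untrained animals would behave similarly. But you specify trained mice and name the measured outcomes, including collection latency, which is continuous. Even if training helps keep those outcomes stable, the statement remains true.

That leaves whether "remained within 15%" has statistical support. A nonsignificant difference would not be enough, but you are supposing that all three confidence intervals fall inside margins set beforehand, which is direct evidence of equivalence. If 24 mice gave too little precision, the intervals would be too wide to pass. Because all three must pass, the joint claim needs no multiplicity correction. The intervals concern average effects, which is how a comparison with vehicle will ordinarily be read.

None of these concerns undermines the claim you actually make. If the results come out as you describe, the sentence is justified, so run the crossover as planned and use it as written.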